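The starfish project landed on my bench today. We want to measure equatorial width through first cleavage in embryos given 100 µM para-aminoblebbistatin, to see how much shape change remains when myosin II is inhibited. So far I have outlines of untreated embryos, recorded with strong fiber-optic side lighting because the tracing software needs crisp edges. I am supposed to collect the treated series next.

If I copy those settings, I could mistake restored myosin activity for constriction that needs no myosin. Purple urchin embryos can escape this drug after 5–7 minutes of intense white light, with no washout, and can go on to divide. Its photostable reputation therefore gives me no assurance. I don't know whether starfish behave alike, since the evidence is qualitative and comes from that one urchin.

So my treated stock will live under foil while solvent-treated siblings tell me the stage. For each time point I'll take a fresh 200–300 µL, capture a quick image in low transmitted light and discard the sample. I lose individual trajectories, but the widths will come from embryos with almost no prior exposure. I'll redo the controls with the same optics.

I also want to try the original lighting on spare treated embryos for several durations, with a temperature probe in the dish and dark siblings held equally warm. If only the lit ones pinch deeply, that lighting is unsuitable for measuring inhibited shape.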